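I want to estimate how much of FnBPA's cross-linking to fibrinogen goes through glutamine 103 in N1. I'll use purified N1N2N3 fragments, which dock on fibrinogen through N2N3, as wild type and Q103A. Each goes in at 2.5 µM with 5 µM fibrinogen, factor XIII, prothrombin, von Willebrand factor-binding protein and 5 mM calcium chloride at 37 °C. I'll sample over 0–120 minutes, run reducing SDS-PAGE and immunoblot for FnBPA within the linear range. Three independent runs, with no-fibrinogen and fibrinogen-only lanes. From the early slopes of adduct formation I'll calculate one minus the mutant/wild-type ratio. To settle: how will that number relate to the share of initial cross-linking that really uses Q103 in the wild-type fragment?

I picture one fragment entering the tube. It docks on fibrinogen through N2N3 and waits while the binding protein activates prothrombin, fibrin forms and factor XIII becomes active. Only then can its glutamines be joined to fibrin lysines. Both variants should experience the same lag, so I would take slopes just after it.

Would the mutant dock less well? Q103 lies in the flexible N1 region, outside the domains that form the binding trench, so an alanine there is unlikely to matter. With fibrinogen in excess, affinity would also have to change appreciably to shift occupancy much. For a rough illustration, doubling a dissociation constant of 1 µM lowers occupancy only from about 75% to 63%, and I see no reason to expect even that.

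Next, would its other glutamines react faster once Q103 is gone? That would make the number an underestimate, but it requires Q103 to have been tying up much of the enzyme or using up acceptors. Fibrin supplies plenty of competing glutamines, and early on few fragments have reacted, so the routes should be nearly independent and their rates additive. Later, slower sites can let the mutant catch up, which is why early slopes are the right measure.

Finally, the fragment ends up in a clot, where it could escape a pipette or join polymers too large to blot. Stopping whole individual reactions with EDTA and hot reducing SDS, and summing all adduct bands before material accumulates in the wells, keeps that loss small.

I therefore expect one minus the slope ratio to be a fair estimate of the share of initial cross-linking through Q103, within blot precision and without a substantial bias either way. A mutant slope one fifth of wild type would mean that about 80% uses Q103 under these conditions.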